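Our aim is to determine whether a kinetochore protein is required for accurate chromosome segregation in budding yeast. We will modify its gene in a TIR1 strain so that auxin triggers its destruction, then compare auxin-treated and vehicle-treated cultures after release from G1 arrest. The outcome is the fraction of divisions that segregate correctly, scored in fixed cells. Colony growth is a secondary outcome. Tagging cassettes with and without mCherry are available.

Construct. We will fuse only a linker, a minimal degron and a short HA epitope to the protein. Nothing here requires seeing it live. Adding mCherry could impair segregation in the vehicle cultures and so shrink the difference we intend to measure, even if auxin still removed the protein and stopped colony growth.

Strain isolation. Transformants will be selected with a separately expressed drug marker, streaked to single colonies and genotyped. An anti-HA immunoblot time course will establish how long to treat before release.

Measurements. The untagged parent and tagged strain will each receive auxin or vehicle in at least three biological replicates. All four groups will be scored for segregation, since normal growth cannot validate that readout.

Estimates. With P, V and I denoting correct-segregation fractions for the untreated parent, tagged vehicle and tagged auxin groups, we will report tagging cost as 1 − V/P and depletion effect as 1 − I/V.

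Decision rule. We require a cost near zero and no auxin response in the parent. If V falls well below P and I resembles V, we will tag the other terminus and leave the protein's requirement undecided.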